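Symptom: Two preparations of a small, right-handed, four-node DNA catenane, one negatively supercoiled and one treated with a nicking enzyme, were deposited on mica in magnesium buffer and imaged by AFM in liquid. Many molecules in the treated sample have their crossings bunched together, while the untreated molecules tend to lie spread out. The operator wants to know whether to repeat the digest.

Do not repeat it on this evidence alone, because correctly prepared samples can look like this. On Mg²⁺-treated mica, small supercoiled DNA loses most of its plectonemic crossings as the linking deficit shifts from writhe into twist. Meanwhile, right-handed linking induces positive writhe in the larger ring. Once nicked, that ring readily folds into a positive loop encircled by its partner, bunching the crossings. Negative supercoiling opposes the loop, so an open molecule need not be relaxed.

1. Confirm nicking on a gel.
2. Image nicked and supercoiled unlinked plasmids in the same buffer. If the supercoiled control keeps few self-crossings, expect more clustering in the nicked catenanes.
3. Count crossing regions and their branches to score every catenane as open, taut, bow-tie, clustered or unclassified. Do this before discarding untraceable molecules, or you will selectively lose clusters.

The evidence covers one geometry, with rings near 1.3 and 0.4 kb, and the mechanism is plausible but unconfirmed. For left-handed links, much larger rings or stickier surfaces, establish the direction with gel-verified samples.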